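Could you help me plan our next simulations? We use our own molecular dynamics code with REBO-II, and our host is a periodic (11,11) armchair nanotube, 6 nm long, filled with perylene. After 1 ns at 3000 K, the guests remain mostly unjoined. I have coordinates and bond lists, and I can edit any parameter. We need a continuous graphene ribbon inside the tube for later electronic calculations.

First, rerun once without hydrogen. If the guests fuse, C–H chemistry is your obstacle. Use that run only for diagnosis, because a ribbon needs hydrogen on its edges to keep from closing into a cage or inner tube. Extra heating would endanger the host.

Next, restore all the hydrogen and loosen its bonds slightly. In the C–H attraction, B·exp(−βr), change only β, from 1.4344 to 1.54 Å⁻¹. Verify your edit by finding the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters. It should drop from 4.53 to about 3.8 eV. Losing a full electronvolt is probably too much.

Spend most of your effort scanning β from 1.50 to 1.57 at 0.01 intervals. These values come from a shorter, slightly narrower tube, so your window may shift, and it may be just one step wide. Use NVT dynamics with a 0.1 fs step, hold 3000 K for 1 ns, then minimize.

Select for plentiful hexagons, flatness and around 0.3 bound hydrogens per guest carbon, and confirm with fresh packings.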